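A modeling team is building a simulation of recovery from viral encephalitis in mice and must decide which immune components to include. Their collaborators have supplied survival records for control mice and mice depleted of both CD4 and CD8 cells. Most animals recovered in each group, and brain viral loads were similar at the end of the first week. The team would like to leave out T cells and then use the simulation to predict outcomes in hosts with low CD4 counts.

The requested prediction concerns a condition that these records never sampled. To see why that matters, write survival as

S = B + ux + vy + wxy,

where x and y equal one when CD4 and CD8 cells, respectively, are present, and zero otherwise. B is survival with neither subset, u and v are the effects of each acting alone, and w is their interaction.

Controls differ from doubly depleted mice by u + v + w. Omitting T cells requires each term to be negligible, but the records constrain only their sum. An unrestrained subset can injure tissue, making u or v negative, while mutual restraint makes w positive. Mice lacking only CD4 cells have survival B + v, which could be far below either observed value.

Solving for four coefficients takes four concurrent groups, so request isotype, CD4-depleted, CD8-depleted, and doubly depleted mice. Power the single depletions: detecting a drop from about two thirds to two fifths takes 70–80 per group at 80% power after correction. Reserve a few animals to verify depletion in brain and preservation of the other subset.

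The surviving proportions then give:

- B = S(double)
- u = S(CD8 depleted) − B
- v = S(CD4 depleted) − B
- w = S(double) − S(CD4 depleted) − S(CD8 depleted) + S(control)

Independent variances add, so the standard error of w is approximately √[ΣS(1−S)/n]. Compare each depletion with control by log-rank at 0.05/3, and correct the additional double-versus-single tests.

A recovery simulation also needs daily weights and survivors' viral loads near week three, under continued depletion. Retain T cells if any outcome changes, and omit them only if all three depletions' confidence intervals exclude relevant effects. Before encoding a damage mechanism, replicate the result and measure injury, virus, early IgG, and interferon gamma.

Reversal is known from one immunodeficient model and is absent from several others, so check the fitted coefficients before assuming it here.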